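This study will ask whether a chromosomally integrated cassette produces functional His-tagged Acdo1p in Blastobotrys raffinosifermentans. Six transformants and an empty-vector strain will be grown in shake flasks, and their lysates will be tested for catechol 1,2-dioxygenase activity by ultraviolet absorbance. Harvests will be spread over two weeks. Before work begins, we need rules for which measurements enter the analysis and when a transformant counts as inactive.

Eligibility will depend chiefly on handling. We will analyse only lysates made cold from fresh cells, near pH 7.5, without protease inhibitor cocktail or EDTA, and read immediately. Collecting samples for one final run would create false negatives: liquid nitrogen freezing abolishes activity, and one refrigerated day roughly halves it. Adding cOmplete EDTA-free for protection can itself leave less than a tenth.

Rates will be recorded at 260 nm and 25°C, using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, free of EDTA, nickel, zinc and polyethylene glycols. Every harvest will include empty-vector and known-active controls. After subtracting the empty-vector slope, we will calculate U/mL as (net absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

Negatives from frozen, stored or cocktail-exposed material will be recorded as inconclusive and repeated from new cultures. A transformant will be scored inactive only when eligible lysate shows no rate above background and the active control works.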